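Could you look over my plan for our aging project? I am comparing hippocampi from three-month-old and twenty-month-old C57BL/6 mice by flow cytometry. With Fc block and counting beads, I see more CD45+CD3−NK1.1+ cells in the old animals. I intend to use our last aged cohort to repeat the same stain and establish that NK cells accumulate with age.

Expand the panel first, because those extra cells may not be lymphocytes. In diseased SOD1-G93A cord, microglia and CD45-high macrophages can carry NK1.1, and microglial Klrb1c upregulation suggests real expression that Fc block cannot remove. Evidence is mixed, so check whether aging does this too.

Add CX3CR1, F4/80, NKp46 and CD49b. Separate CD45-intermediate CX3CR1+ microglia and CD45-high CX3CR1+ or F4/80+ myeloid cells, reading NK1.1 against each population's background. Claim NK accumulation only if the remaining CD3−NK1.1+NKp46+CD49b+ count rises.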